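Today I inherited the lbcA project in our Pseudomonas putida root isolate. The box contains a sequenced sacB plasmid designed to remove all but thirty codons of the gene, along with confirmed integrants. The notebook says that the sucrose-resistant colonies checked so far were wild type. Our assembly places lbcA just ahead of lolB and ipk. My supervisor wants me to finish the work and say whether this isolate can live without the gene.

Calling lbcA essential now could blame it for a shortage of its neighbors' products. Both lolB and ipk are essential, and an in-frame deletion can remove an internal promoter or destabilize their transcript despite those thirty codons. More screening would not separate these explanations. Zero mutants among n independent segregants only puts the 95% upper bound on their frequency near 3/n.

I need a different allele. In P. aeruginosa, the workable one at this locus is an aacC1 replacement running with the operon. I will insert that cassette between the existing arms with its own promoter and no terminator, checking that lolB keeps its ribosome-binding site and start codon. Gentamicin goes into the sucrose plates to kill revertants. Since single crossovers are resistant too, I will test for loss of the vector and all intact lbcA. I will leave the cassette in.

A verified mutant would show that lbcA is dispensable in that background. I am extrapolating from one locus with an unproven mechanism, so I will also measure the downstream transcripts.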